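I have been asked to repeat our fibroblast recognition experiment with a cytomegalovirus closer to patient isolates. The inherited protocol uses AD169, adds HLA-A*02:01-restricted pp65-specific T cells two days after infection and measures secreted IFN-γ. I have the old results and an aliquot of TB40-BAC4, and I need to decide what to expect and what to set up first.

I should be ready for background, even with IFN-γ pretreatment. Losing US2, US3 and US6 still leaves this virus US11, and our old responses probably survived evasion because AD169 supplies so much pp65. I cannot simply scale them down.

I will read supernatants undiluted and divide infected minus uninfected release by peptide-loaded minus uninfected release. Published findings are mixed, and engineered T cells present continuously from infection can respond. Before committing, I will therefore use one stock to test addition time, dose and effector type separately.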